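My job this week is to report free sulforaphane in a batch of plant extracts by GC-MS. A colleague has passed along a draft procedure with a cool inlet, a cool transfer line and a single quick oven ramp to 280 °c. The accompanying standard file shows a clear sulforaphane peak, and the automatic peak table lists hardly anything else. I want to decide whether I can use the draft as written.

A tidy peak table doesn't settle this. Sulforaphane can decompose while moving through a hot column, releasing 3-butenyl isothiocyanate along the way. That produces a low, wide swell just before the parent peak, which the software may treat as baseline. I'll reopen the file, extract m/z 113 over the full run and check the spectrum of any raised stretch.

The draft puts its cooling where the exposure is shortest. My main edit is to insert a plateau at 150 °C, initially 14 minutes long, and confirm that sulforaphane comes off completely within it. The climb to 280 °C can follow. I can then return the transfer line to 280 °C and run the inlet at 225 °C, split 20:1, for a loss below 1%.

Once the baseline is flat, I'll divide the product's area by the sum of the product and sulforaphane areas, looking for less than 0.01. Doing that earlier would flatter the result. Then I'll calibrate with 2,6-dimethylphenyl isothiocyanate as internal standard.

Support for column breakdown is limited, and quick runs may suffer less. Running one standard under both oven programs will show whether the swell and the response ratio change here.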